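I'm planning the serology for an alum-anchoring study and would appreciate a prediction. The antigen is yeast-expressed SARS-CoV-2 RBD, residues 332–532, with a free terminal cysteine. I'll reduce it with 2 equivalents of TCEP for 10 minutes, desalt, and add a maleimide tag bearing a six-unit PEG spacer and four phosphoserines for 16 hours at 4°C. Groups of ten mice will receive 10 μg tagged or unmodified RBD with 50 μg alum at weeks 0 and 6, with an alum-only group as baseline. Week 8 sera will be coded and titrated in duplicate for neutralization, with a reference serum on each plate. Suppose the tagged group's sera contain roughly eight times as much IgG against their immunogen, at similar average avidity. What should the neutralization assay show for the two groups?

Neutralization depends on how much of the IgG recognizes useful surfaces of the native RBD, so I need to ask whether tagging changes that fraction. My first thought is that the tag or the alum could hide the receptor-binding motif. But both ends of this construct lie close together at the base of the domain, well away from the ACE2-binding surface. A terminal anchor on a flexible spacer should leave that surface accessible, probably at least as well as random adsorption does. To erase an eightfold advantage, masking would have to cut the neutralizing share of the response about eightfold, which this geometry makes unlikely.

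Could the chemistry damage the fold? The RBD has four native disulfides, including one in the receptor-binding loop. However, two equivalents of TCEP for ten minutes is a mild treatment that should favour the exposed terminal cysteine, and the long incubation comes after desalting and in the cold. I could imagine a minority of mislabelled molecules, but hardly the predominantly misfolded preparation needed to change the prediction.

I also wonder whether some of the extra IgG recognizes the tag or linker, since it was measured against each group's own immunogen. Those antibodies would not neutralize, but they would need to make up nearly nine-tenths of the signal to cancel the gain. That is implausible for one small tag on a whole foreign protein domain, and an ELISA on unmodified RBD would readily show their contribution.

I therefore expect clearly higher neutralizing titres in the tagged group, roughly in proportion to the IgG: about eightfold against a matched strain, with severalfold to somewhat over tenfold being unsurprising. Alum-only sera should sit at baseline. Unmodified RBD on alum is a weak immunogen, so some of those mice may fall below the detection limit, in which case the measured fold difference would be a lower bound.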